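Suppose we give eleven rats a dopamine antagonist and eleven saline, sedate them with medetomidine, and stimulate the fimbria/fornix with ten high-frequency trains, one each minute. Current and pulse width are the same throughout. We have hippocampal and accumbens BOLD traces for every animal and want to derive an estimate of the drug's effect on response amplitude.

Begin with how a trace arises. The first train yields either a brief hippocampal response or, about half the time, a lingering one suggesting afterdischarges. Let late hippocampal amplitude be A in the former case and A + D in the latter.

A group with lingering fraction p averages A + pD. Adding a drug effect T gives

pooled difference = T + (p1 − p2) × D.

By chance, p1 − p2 has standard deviation √(2 × 0.25 / 11), about 0.2. Deleting train one leaves this error intact, because D belongs to the late trains. Holding state fixed cancels it.

Hence, classify sessions blind by first-response recovery, using hippocampal traces with slow components retained and cutting between the two clusters, if two exist. Give the accumbens the same label, since it may show no prolongation. Average 100 × (signal / baseline − 1) over trains five to ten, with 12-second pre-train baselines. Then fit amplitude ~ drug × state, estimating D from controls.

This assumes the drug does not determine state, so also report state counts and the pooled difference. The afterdischarge interpretation is indirect and deserves electrical confirmation.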